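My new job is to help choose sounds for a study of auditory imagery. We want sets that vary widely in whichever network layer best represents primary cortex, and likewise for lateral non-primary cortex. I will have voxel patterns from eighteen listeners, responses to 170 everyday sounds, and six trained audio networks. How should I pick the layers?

My instinct is to choose a score and bootstrap it, but then the score itself would never be on trial. Error bars describe only the things allowed to vary. Lifespan research has a similar trap: a treatment can convincingly seem to slow aging in one cohort and not the next, probably because fitted parameters compensate for each other as husbandry shifts the deaths.

There the fixed ingredient is the cohort, and here it would be the metric, so fresh listeners would hardly help. Regression can discard features the brain lacks, and representational similarity analysis cannot. Their best layers can differ substantially while each replicates almost perfectly. I might build the entire sound set around a falsely certain choice.

I will run both, convert the winners to relative depth, and correlate depths across network-region pairs. Then I will set that correlation beside each metric's agreement between two groups of nine listeners. Where the metrics coincide, I will use that layer. Elsewhere, I will select sounds that vary in both candidates, and claim no more than the regional ordering that both support.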